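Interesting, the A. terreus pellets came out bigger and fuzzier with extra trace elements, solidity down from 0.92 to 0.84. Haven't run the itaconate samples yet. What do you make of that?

My best guess is that you relieved a metal limitation, allowing more hyphal growth at the pellet surface. Manganese is the main suspect if it's in your mix, since even a few µg/L can loosen A. terreus pellets and reduce itaconate production. I'd expect a lower yield, though morphology alone can't establish that.

- Run the itaconate samples alongside residual glucose, dry weight and pH. More biomass with less itaconate per gram of glucose consumed would fit a shift towards growth.
- If yield fell, compare the original medium, the enriched mix and the enriched mix without extra manganese, in acid-washed flasks. If omitting manganese doesn't help, try iron and zinc next.

If yield and titre hold up, the fuzziness needs no fixing unless mixing suffers.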